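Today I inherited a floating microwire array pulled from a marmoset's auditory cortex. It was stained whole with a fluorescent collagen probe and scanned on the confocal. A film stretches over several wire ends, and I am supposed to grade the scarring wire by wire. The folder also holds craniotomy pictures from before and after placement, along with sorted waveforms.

My probe binds collagen in pia too, so this film might be surface membrane that came out with the wires. Grading it all would inflate scarring. I need its vessels: I'll trace them from below, flip the tracing, and lay it over the implant site in the earlier picture. A match means pia, which I won't grade, though scar could coexist. The technique is barely tested, so I'll check that wrong alignments look worse. Then I'll read those wires' waveforms. Large spikes, late ones included, would favor displacement at removal over failed penetration. Small ones would settle nothing.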